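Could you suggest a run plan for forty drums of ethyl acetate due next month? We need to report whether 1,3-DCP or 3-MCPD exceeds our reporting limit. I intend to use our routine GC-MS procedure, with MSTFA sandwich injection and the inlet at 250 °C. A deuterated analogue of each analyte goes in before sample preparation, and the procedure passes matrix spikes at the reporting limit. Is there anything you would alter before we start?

A labeled analogue suffers the same proportional losses as its analyte, so their area ratio stays accurate even when only part of each is derivatized. What such losses can still cost is sensitivity.

That matters when you develop a sandwich method for these compounds, because a constant-temperature inlet gives more response near 100 °C than at 200–250 °C. The outcome varies among laboratories, so for a new method you would compare raw areas at 100 °C and hotter settings on your own GC, and take the best.

Your procedure, however, already has both analogues and passes matrix spikes at the reporting limit. It measures accurately at the very concentration where you must make a decision, and larger peaks wouldn't change which drums pass.

Add the analogues to every sample as you normally do. Run your usual calibration, blanks and reporting-limit spikes with each batch, and calculate concentrations from the analyte-to-analogue ratios. Leave the inlet at 250 °C and analyze all forty drums with the existing procedure.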